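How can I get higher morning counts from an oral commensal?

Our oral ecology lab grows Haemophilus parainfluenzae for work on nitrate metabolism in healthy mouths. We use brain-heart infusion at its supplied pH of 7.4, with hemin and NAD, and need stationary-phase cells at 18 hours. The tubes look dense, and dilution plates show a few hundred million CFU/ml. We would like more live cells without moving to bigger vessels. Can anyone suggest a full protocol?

Test a much more alkaline start, and judge it by live counts at 18 hours. Cells that release acid spend the end of the night in broth quite different from what you prepared, so a pH that suits early growth may serve them poorly by harvest.

The related H. influenzae grows well in this medium from pH 9.0 and gives around four times the 18-hour viable count that it does from 7.5, probably because the base neutralizes waste acid. Raising the pH by only a few tenths could miss such a gain. The evidence is limited to one strain background, so check your species as follows.

1. For each condition, dissolve 3.7 g of broth powder in 90 ml of water. Autoclave at 121 °C for 15 minutes and cool.
2. Titrate the batches to pH 7.5, 8.5 and 9.0 with 1 M NaOH. Doing this after autoclaving avoids heating sugars in alkali.
3. Bring each to 100 ml and pass it through a 0.22 µm filter.
4. Immediately before use, add hemin to 10 µg/ml and NAD to 2 µg/ml, because NAD breaks down at high pH. Confirm the pH on an aliquot.
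5. Put equal inocula into 5 ml portions in vented tubes. Incubate at 37 °C, 5% CO₂ and 200 rpm.
6. At 18 hours, record the final pH and spread dilutions on chocolate agar. Calculate CFU/ml as colonies × dilution factor ÷ ml plated. Optical density is no substitute, since dead cells also scatter light.
7. Run this on three separate days and keep the starting pH with the highest count.

Do not use this approach in ornithine-supplemented broth, where strains with ornithine decarboxylase raise the pH themselves and can die off almost completely. Retest if you change the harvest time or move to room air, and check whether the new broth alters your nitrate measurements.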